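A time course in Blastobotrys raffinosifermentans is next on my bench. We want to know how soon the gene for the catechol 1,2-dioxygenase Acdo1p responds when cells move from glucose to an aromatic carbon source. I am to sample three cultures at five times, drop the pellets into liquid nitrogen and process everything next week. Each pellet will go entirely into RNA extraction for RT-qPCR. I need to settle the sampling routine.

Seeing liquid nitrogen next to this enzyme's name gives me a moment's concern. Freezing that way destroys Acdo1p activity in lysate and in purified preparations, so for catechol cleavage rates I would use fresh cells, omit the protease inhibitor cocktail and measure at once. But these pellets are only for RNA. A transcript can be counted whether or not its protein still works, and rapid freezing keeps RNA levels from drifting after harvest. The ordinary routine is the right one.

1. I'll label RNase-free tubes beforehand and take the first sample just before the switch. I'll also move part of each culture into fresh glucose medium as a matched control.

2. At each time I'll spin down a similar number of cells briefly, remove the medium and freeze the pellet immediately, keeping the handling time constant. The tubes will stay at -80°C.

3. Next week I'll add denaturing lysis reagent before the pellets thaw, disrupt them with beads, extract the RNA and treat it with DNase.

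4. I'll check concentration, purity and integrity, then reverse-transcribe equal amounts. Parallel reactions without reverse transcriptase will reveal any remaining genomic DNA.

5. I'll confirm primer specificity and efficiency, and run the target with no-template controls and at least two reference genes that hold steady across these conditions.

6. For each sample I'll subtract the mean reference Cq from the target Cq, then subtract the corresponding difference for its glucose control. With efficiencies near 100%, the fold change is two raised to the negative of that value. The three cultures are my biological replicates.

The report will describe transcript abundance, which is all that was requested. I'll fill the dewar and freeze every time point as planned.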